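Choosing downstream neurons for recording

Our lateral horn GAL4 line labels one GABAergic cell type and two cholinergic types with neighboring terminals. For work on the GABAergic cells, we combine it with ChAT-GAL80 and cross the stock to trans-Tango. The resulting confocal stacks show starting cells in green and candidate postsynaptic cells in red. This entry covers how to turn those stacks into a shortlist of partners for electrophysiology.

1. List all three types as possible starting cells, because GAL80 can fail in an entire group that expresses its promoter's gene.
2. Identify the green somata in each counterstained brain. Drop a cholinergic type only when it visibly lacks reporter, since any surviving type contributes its own red partners.
3. Trace the survivors' known arbors first, so their terminals are not credited to the target. Leave inseparable overlaps unassigned.
4. Prioritize partners that recur with an independent, narrower driver, checked the same way, because red signal does not identify its source.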